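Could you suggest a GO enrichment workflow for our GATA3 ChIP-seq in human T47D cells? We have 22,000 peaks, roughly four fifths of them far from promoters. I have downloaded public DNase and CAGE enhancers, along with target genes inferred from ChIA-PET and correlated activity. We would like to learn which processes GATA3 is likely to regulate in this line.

Use your downloads, but make sure every peak gets a gene.

1. Give peaks within 5 kb of a start site to the closest gene.
2. Give distal peaks in linked enhancers to all listed targets, recovering genes that proximity misses. Use the enhancer coordinates as published, because stretching them to 1 kb tends to hurt.
3. Give all remaining peaks to the closest start site. This is essential: your tables omit many real links, and using only supported peaks sacrifices the sensitivity you hoped to gain.
4. Run Poly-Enrich on this complete map to account for each gene's assigned length.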